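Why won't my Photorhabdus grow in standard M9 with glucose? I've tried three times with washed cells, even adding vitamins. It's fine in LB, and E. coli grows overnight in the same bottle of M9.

Your strain most likely needs amino acids that M9 lacks, either as its nitrogen source or as specific growth factors. Ammonium is the only nitrogen source in M9, and at least some Photorhabdus strains seem unable to use it. Try M9 glucose with 0.1% casamino acids plus your vitamins. The E. coli result shows the bottle is fine for a less demanding organism.

- If casamino acids rescue growth, try 10 mM glutamine or glutamate in their place. Growth on either points to a need for organic nitrogen. Otherwise, add a defined mix at about 50 mg/L each, keeping the glutamine, and omit groups in turn. Proline, serine and tyrosine are good first candidates. Include tryptophan, which acid hydrolysis destroys.
- Your vitamin mix may be incomplete. Check for nicotinic acid and p-aminobenzoate, and supply about 1 mg/L each.
- Standard M9 has no added iron, so try 10 µM fresh ferrous sulfate plus trace elements.
- Dilute, washed cells can suffer peroxide stress. Add 0.1% sodium pyruvate and keep the medium dark, remembering that pyruvate is also a carbon source.

To separate these in one run, prepare M9 glucose with all four supplements, four tubes each missing one, and an LB control. Inoculate exponential cells, washed in M9 salts, at OD 0.05. Shake at 28°C for 72 hours, since many strains struggle at 37°C. Passage any positives once more to exclude nutrient carryover.

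If only LB works, fall back on M9 with 0.05% yeast extract, and include a no-glucose control to show how much growth the supplement supports by itself.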